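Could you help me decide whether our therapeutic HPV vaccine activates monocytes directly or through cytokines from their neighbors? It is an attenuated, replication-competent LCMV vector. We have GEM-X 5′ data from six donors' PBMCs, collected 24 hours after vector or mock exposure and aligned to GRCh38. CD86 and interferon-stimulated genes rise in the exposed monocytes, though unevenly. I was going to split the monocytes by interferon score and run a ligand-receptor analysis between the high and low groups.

You first need to know which monocytes contain vector. An interferon score cannot tell you, because bystanders respond to interferon too, and grouping cells by the response you want to explain is circular.

Your existing reads should supply that label. Although arenavirus transcripts carry no poly(A) tail, the unaltered oligo-dT 5′ kit detects LCMV and Pichinde vectors readily. At a multiplicity near one, expect roughly a third of monocytes to be positive at your time point, so both groups should be well populated without custom primers or new cultures.

1. Append the NP, GP, L, Z and HPV transgene coding sequences to GRCh38 as annotated genes, and realign everything, mocks included. Your original alignment had nowhere to place these reads. Aim for 30,000 or more reads per cell.
2. Label a cell positive if it has a count for any added gene. Work out positive cells divided by all cells for every donor and type.
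3. Make sure mocks have no positives and that monocytes and dendritic cells hold most of the signal. Examine empty droplets and lymphocytes from exposed samples for ambient RNA, which mocks cannot reveal. Lift the threshold if it is appreciable, or bystanders will be mislabeled.
4. Compare positive, exposed negative and mock monocytes, treating donors as the replicates. Changes from mock to exposed negative suggest bystander effects. Further changes in positives are associated with carrying vector.
5. Among positives, examine depth-normalized NP separately to see whether activation tracks load.
6. Run your ligand-receptor analysis on these groups.

Interpret the contrast with care. Sensitivity is unknown, so some apparent bystanders may be missed infections, and vector RNA does not prove productive infection. The expected fraction also rests on limited evidence at one dose and time. If yours is very low, check infection by flow cytometry before spending anything on primers.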